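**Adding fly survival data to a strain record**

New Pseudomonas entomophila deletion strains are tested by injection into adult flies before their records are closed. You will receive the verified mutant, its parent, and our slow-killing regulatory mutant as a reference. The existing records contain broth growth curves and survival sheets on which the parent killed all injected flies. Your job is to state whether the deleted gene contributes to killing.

1. Find the dose at which the parent kills about 90–95% of flies by diluting in threefold steps. Fully lethal doses, even of a few dozen cells, can make a mildly attenuated strain look normal.
2. Inject every strain at that dose and at threefold more, using over 50 flies per group. A defect confined to the lower dose suggests a smaller contribution.
3. Keep the lower dose even when the reference mutant behaves as expected, because it demonstrates sensitivity only to severe defects.
4. Plate all inocula, since a small deficit can pass for attenuation. Calculate exp(−m), where m is the mean CFU per fly, to estimate the uninfected fraction. It is negligible at 10 CFU but 5% at 3 CFU.
5. Count deaths for about four days, because smaller inocula kill later.
6. Record death times, final survival and a log-rank comparison with the same-day parent at each dose, since either speed or extent of killing may change.
7. Repeat with independent cultures and complement where possible, to exclude culture effects and unrelated mutations. Label the conclusion "by injection," as oral infection may differ.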